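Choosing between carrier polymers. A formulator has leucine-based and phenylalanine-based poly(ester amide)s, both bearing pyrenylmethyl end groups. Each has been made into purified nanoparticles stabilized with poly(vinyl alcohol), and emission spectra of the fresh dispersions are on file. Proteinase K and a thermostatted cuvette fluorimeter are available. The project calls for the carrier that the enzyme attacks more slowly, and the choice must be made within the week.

Follow the increase in the pyrene band ratio from its intact value, and choose the polymer that peaks later.

Incubate about 6.5 µg/mL particles with 167 µg/mL proteinase K in water at 37 °C. Excite at 339 nm, scan 350–450 nm and calculate R = I(387)/I(376), checking the exact band maxima. Record spectra minutes apart initially, then regularly until R settles, allowing for a peak many hours in. Plot ΔR = R(t) − R(0) beside an enzyme-free control, and verify that enzyme addition causes no instant shift.

The customary expectation of a falling ratio assumes a nonpolar starting environment. These particles begin near 0.61, much like pyrene in water, and climb to about 0.67–0.69 on hydrolysis. Because few polymers have been characterized, establish each one's response with 2 mM NaOH for 24 hours at 37 °C.

An endpoint comparison can reverse the ranking, since the faster polymer may have dropped back while the slower is at its maximum. The decline is not recovery, and substantial particle scattering remains at the peak. Confirm cleavage by mass spectrometry.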